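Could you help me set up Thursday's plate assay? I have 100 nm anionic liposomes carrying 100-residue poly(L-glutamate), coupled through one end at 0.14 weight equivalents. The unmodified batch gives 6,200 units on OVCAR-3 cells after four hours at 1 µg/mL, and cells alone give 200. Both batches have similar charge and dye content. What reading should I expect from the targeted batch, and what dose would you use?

Expect about 800 units, and provisionally plan for 10 µg/mL. Your loading is near the maximum, where this polymer can reduce association to a tenth of the unmodified level. The chains probably form a water-rich barrier that blocks the liposome's own binding, which a charge measurement would miss. The prediction is 200 + 0.1 × (6,200 − 200).

1. Plate untreated cells, unmodified liposomes at 1 µg/mL, and grafted liposomes at 1, 3, 10 and 20 µg/mL.
2. Subtract the untreated reading, then divide by brightness and dose.
3. Take the grafted-to-unmodified ratio over the linear range. Use it in place of my 0.1, which comes from a single ovarian line.
4. Interpolate the dose giving 6,200 units, and check cell health and residue after washing. More lipid may not fully restore the signal.

For stronger association, try adsorbing the polymer onto a poly(L-arginine) layer, where a roughly tenfold gain over unmodified particles is plausible. Keep the unmodified control for every new coating, because some grafts help, as hyaluronan can in CD44-rich liver cancer cells.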